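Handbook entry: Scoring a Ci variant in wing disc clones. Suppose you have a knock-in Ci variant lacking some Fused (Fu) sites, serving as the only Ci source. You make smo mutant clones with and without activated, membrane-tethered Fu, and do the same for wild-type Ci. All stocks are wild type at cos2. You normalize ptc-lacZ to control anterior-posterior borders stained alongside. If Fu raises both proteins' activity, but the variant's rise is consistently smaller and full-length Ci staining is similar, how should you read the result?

1. Check the clone genotype. When clones lack the scaffold Cos2, activated Fu can stimulate wild-type Ci yet leave a responsive variant unchanged or less active. Your clones retain Cos2, so that problem does not arise.
2. Compare each protein with its own clones lacking added Fu, because their starting activities may differ.
3. Check abundance, because less protein could give less signal. Here the staining is similar.
4. Read the comparison as usual. Report that the variant responds to activated Fu in these clones, but more weakly than wild type.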